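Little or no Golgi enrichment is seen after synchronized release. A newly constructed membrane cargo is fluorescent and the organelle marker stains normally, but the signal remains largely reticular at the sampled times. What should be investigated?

With a new construct, the likeliest problem is that the cargo is released but isn't competent to leave the ER. Fluorescence shows only that the fluorescent protein folded. Failed release and unsuitable sampling times come next. The quickest way to separate them is to run a known good cargo in the same retention system alongside it, with and without ligand, sampling at 0, 10, 20, 40, 60, 120 and 240 minutes at 37°C.

If the control also stays reticular, investigate release. Use fresh ligand, typically 40 µM biotin for RUSH or about 1 µM D/D solubiliser for FM aggregation domains, and check the temperature at the sample. Compare dim and bright cells, since heavy expression can saturate export or create aggregates that dissolve poorly.

If only the new cargo fails, express it without the retention module, or without the hook for RUSH. Continued ER localisation points to the cargo itself. Verify the sequence, signal peptide and topology, check whether the tag masks an export motif, and supply any partner subunit needed for assembly. Moving the tag, adding a flexible linker or switching to a monomeric fluorescent protein suited to the ER lumen often helps. If the unretained version traffics normally, reposition the retention module or reduce expression.

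Export may also be real but hard to see, because slow or partial release produces little Golgi accumulation against a bright ER. Release for two hours at 20°C to collect cargo in the trans-Golgi, and measure enrichment relative to an ER marker. Live surface staining of an extracellular tag after several hours at 37°C is more sensitive still, and Endo H resistance provides an independent check for suitably glycosylated cargo. GluN1/GluN2A NMDA receptors in HEK293 cells can reach the surface without detectable cis-Golgi enrichment, though this may vary between setups. If that's your cargo, check surface staining at 60 minutes with and without ligand, and use that readout if it rises.

If all of these are negative, test the untagged protein by immunostaining before rebuilding. It may normally be retained in that cell type, in which case you'll need a different host or its missing accessory protein.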